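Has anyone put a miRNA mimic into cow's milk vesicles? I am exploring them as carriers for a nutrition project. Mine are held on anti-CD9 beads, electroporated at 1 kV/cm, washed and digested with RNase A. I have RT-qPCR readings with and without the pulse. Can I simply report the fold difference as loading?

That ratio may hide real loading, because mimic clings to the beads, partly survives your cleanup and swells both readings. Repeat the experiment, giving the vesicle-coated beads 5 minutes with 25 µg/mL poly(A) carrier RNA before any mimic goes in. Leave the carrier there, but check compatibility if your assay involves poly(A) tailing. Then try 3 kV/cm alongside your present settings, since 1 kV/cm may load less. The supporting evidence is narrow and may not extend to milk, so verify that the carrier reduces your no-pulse reading.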